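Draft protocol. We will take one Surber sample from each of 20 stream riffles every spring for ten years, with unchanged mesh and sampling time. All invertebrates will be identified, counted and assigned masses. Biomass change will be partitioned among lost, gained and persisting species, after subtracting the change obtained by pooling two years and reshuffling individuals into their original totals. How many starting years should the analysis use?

Comments. Drifting effort is the usual worry, but your mesh and timing are fixed. Before choosing starting years, look at the correction, which is built from both sides of the difference being measured. Such a baseline inherits the real difference, and subtracting it removes signal. Here the retained totals carry any decline into the shuffle. If all species thin equally, the expected corrected loss is zero, however many starting years you use.

Estimate noise inside each sampling event instead.

1. For each sample of N animals, draw k from a Poisson distribution with mean N/2, redrawing if a half would be empty. Assign k random animals to A and the rest to B.
2. Partition A against B and B against A, and enter these as lag zero.
3. Compare years A with A and B with B, starting from each of the first five years, and look for departures from lag zero.
4. Take true duplicates in a few riffles. Stream animals may clump, and duplicates differing more than halves of comparable size would show that splitting understates noise.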